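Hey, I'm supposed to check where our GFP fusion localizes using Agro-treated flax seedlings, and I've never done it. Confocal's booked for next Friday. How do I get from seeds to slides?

I'd vacuum infiltrate young seedlings and image the cotyledons three days later. Sow this Friday or Saturday, infiltrate on Tuesday, and include free GFP and untreated controls.

Sterilize seeds for one minute in 70% ethanol and ten minutes in 1% hypochlorite, then rinse five times. They turn slimy, so use plenty of water. Germinate on half-strength MS agar at 22 to 24 °C with 16-hour days. Streak your Agro at the same time, and start a 28 °C overnight culture with antibiotics on Monday.

On Tuesday, resuspend to OD600 0.5 in 10 mM MES (pH 5.6), 10 mM MgCl2 and 200 µM acetosyringone, and leave for two hours. Add 0.005% Silwet L-77, prick the cotyledons and submerge about 20 seedlings per construct. Apply vacuum twice for two minutes, releasing slowly, until they look water-soaked. Blot, return to plates and keep dark overnight, then in light.

Screen for fluorescence on Thursday, as expression will be patchy. On Friday, rinse the cotyledons and mount in water, underside towards the coverslip. Excite at 488 nm and collect at 500 to 530 nm, with chlorophyll in a separate channel. Choose moderately bright cells away from wounds, which autofluoresce.

If you have Nicotiana benthamiana, infiltrate a leaf on Tuesday too, so you have something to image if the flax disappoints.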